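A blank image is easily read as a missing protein. In bloodstream trypanosomes, however, warm fixation can abolish antibody staining that cold fixation reveals, probably by sealing the parasite's coat over shorter proteins. Any binding signal depends on the route to the target being open.

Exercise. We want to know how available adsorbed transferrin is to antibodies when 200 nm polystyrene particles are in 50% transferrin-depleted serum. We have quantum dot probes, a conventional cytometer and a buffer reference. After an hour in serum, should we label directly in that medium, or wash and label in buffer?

Solution. The options differ in what surrounds the target as the probe arrives, and surrounding material can bar the way. Loose serum proteins probably act like the parasite's coat, except that they wash off. Washing first would thus exaggerate availability.

Label directly in serum, and expect about 5–20% of the buffer fluorescence despite depletion. Individual particles are barely detectable, so use around 10¹¹/mL, which puts 200 in an illuminated volume of 2 pL. Keep this constant, titrate the probe for an hour at 37 °C, and compare plateaus without washing.

Keep the wash-first sample as a control for epitope loss. Add one labelled in buffer, washed and read in serum, as a control for quenching. If both equal the reference and free transferrin is negligible, conclude that serum restricts access.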